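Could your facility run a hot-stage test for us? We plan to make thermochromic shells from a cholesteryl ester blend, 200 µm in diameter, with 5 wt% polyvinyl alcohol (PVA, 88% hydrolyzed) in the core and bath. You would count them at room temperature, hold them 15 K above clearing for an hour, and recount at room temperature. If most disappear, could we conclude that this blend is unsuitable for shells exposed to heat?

Between your two counts, the material goes through a transition twice, and the stabilizer has to cope both times. An adsorbed polymer may partly mingle with a liquid that has lost its order, then be dislodged as the molecules line up again. An endpoint count can't distinguish that from damage during the hold.

In your test, acetate groups on the PVA could be driven out on the way back to room temperature. You might then reject a good blend for poor heat tolerance, when the loss came from cooling with that particular polymer.

The mechanism is conjecture, and I can't say that your esters will be affected. However, shells of some short-pitch cholesteric mixtures get through heating in 5 wt% of 80–89% hydrolyzed PVA, only to break seconds after the cholesteric phase reappears. With 98–99+% grades they remain intact, and show little or no anchoring change near clearing. The grade therefore has to suit the intended temperature history.

Please send a second batch with 5 wt% of at least 98% hydrolyzed PVA in core and bath, dissolved at 90–95 °C. We'll approach clearing at 0.3 K/min, add a count at the end of the hold, and film both batches cooling. If the grade is responsible, your original shells should last until order returns, and the second batch should outlast them.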